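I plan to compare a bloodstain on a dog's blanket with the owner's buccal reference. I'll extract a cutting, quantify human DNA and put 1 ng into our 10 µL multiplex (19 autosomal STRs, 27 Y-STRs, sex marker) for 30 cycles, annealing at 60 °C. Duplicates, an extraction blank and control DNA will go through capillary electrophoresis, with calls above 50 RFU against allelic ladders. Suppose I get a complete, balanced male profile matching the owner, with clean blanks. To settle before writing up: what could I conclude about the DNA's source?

The obvious reading is that the human DNA in the cutting came from the owner. A complete, balanced profile from 1 ng, reproduced in duplicate with clean blanks and a correct control, indicates a good single-source result.

The blanket will carry dog DNA, so could that supply misleading peaks in such a large multiplex? The primers target human sequences, and dog DNA generally gives little or nothing under these conditions. An occasional cross-reaction would produce an isolated extra peak, often off-ladder. It could not recreate the owner's alleles, in balance, across 19 autosomal and 27 Y loci. The input was also set by human DNA quantification, so animal DNA does not account for that nanogram.

The obvious reading holds. The result very strongly supports the owner as the source of the human DNA, compared with an unrelated man. I will report the autosomal likelihood ratio, with the Y haplotype as corroboration shared by his paternal relatives. This identifies the DNA's donor, without establishing which body fluid carried it or when it was deposited.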